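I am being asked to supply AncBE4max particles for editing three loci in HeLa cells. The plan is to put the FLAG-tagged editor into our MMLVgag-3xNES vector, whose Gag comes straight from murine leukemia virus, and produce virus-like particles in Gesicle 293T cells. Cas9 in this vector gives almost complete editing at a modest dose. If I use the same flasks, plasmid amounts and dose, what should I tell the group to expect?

I can't promise them the Cas9 result. A shared vector doesn't guarantee a shared amount of cargo, and with this editor in these producers, native Gag coding holds down the protein supply. Editing may disappoint, and it would be easy to misread that as a sluggish deaminase or vigorous uracil repair.

As I have to clone anyway, the extra cost is one construct with human-codon-optimized Gag in the fusion. I'll build the native one as its control and use our current Gag-Pol helper with each.

I expect about twice as much editor in the recoded preparations. Editing should rise too, though severalfold is the top of the range and other limits may remain.

I'll make separate batches of both, run FLAG and p30 ELISAs, and compare the three loci at doses low enough to avoid a plateau. If a locus stays poor despite good editor content, I'll test its guide with editor mRNA before touching the enzyme.

I'll tell the group to plan on the recoded particles and to set their dose from that titration.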